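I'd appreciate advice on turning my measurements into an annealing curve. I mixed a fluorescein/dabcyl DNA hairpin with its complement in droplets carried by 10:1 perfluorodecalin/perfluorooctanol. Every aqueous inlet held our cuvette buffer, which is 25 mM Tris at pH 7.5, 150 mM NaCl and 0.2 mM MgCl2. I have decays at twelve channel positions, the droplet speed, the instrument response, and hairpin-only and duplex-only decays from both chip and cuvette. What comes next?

Fit each channel decay to F = (1−α)F_start + αF_product, convolved with your instrument response. Hold the hairpin and duplex references fixed, with the amplitudes of each summing to one, so that α gives the product fraction. Divide each distance from the mixing point by the measured droplet speed, and plot α against that time.

Carrying a cuvette buffer into this oil causes trouble when the buffer is low in salt, because the hairpin's decay can then be distorted in droplets. Yours already contains 150 mM NaCl, and it was in every inlet, so mixing did not dilute it. You have no reason to reformulate or repeat the run. Make the ordinary comparison of your chip and cuvette references as you load them, and proceed.

The model assumes that the starting conformers exchange much faster than they anneal. Inspect the residuals at each position, and consider an intermediate only if a systematic pattern appears and then fades along the channel. Otherwise, take your rate from the two-state curve.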